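A laboratory balance is supposed to tell a researcher how much of a substance goes into an experiment. But one commercial preparation, long treated as the chromosome protein H3, can consist mostly of related proteins that purify alongside it. Calling the whole weight H3 exaggerates the dose.

Isotope labelling is supposed to tell a botanist how much of a leaf's malate, a carbon carrier, takes part in photosynthesis. Wait for labelling to level off and the answer can be too large, probably because malate with other duties has gradually become labelled too.

Each measurement gathers up more than its name admits, and the smaller the real contribution, the worse the exaggeration.

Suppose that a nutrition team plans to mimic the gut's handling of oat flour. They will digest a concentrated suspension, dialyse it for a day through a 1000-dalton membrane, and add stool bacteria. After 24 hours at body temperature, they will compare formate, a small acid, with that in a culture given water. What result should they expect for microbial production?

They may well see more formate with oats, but that excess is another inclusive total. Fresh microbial formate is the wanted part, while formate from the digest resembles the extra proteins or the bystander malate. Small as they are, acids can remain after extensive dialysis. Why is unclear, and the amount cannot be predicted for a new flour.

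The error can even reverse the story. Imagine an oat culture finishing at 6 millimolar against a steady control at 1. It seems to have made 5, but if it began at 9, it has lost 3.

The team should therefore sample every culture, control included, immediately after adding the bacteria, and never borrow that baseline from a similar food. Samples at 5, 10 and 16 hours can catch a passing peak. Net production from the oats is the change within the oat culture minus the change within the control.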